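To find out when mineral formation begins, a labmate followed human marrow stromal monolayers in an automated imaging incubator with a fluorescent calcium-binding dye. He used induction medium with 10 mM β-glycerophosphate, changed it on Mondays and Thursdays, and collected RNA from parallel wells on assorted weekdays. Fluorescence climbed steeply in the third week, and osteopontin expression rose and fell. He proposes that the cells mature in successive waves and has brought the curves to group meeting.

These curves cannot yet separate maturation from a changing phosphate supply. As cells gain alkaline phosphatase, they split β-glycerophosphate faster, and each medium change removes the accumulated phosphate. Osteopontin responds to phosphate, so the apparent waves could follow the feeding calendar. A smaller β-glycerophosphate dose would only dampen the swings.

He should rerun the series with sodium phosphate as the sole phosphate supplement, adding a filtered 0.3 M, pH 7.4 stock at 1:100 for 3 mM. RNA should be collected at a fixed interval after feeding, including from induced wells given no extra phosphate. Not every laboratory sees the same benefit, so he should sample medium across feeding cycles to check that the level holds.

The dye also binds nonspecific precipitate. At selected times, he should rinse spare wells with Tris-buffered saline, extract in 1 M HCl at 37 °C for 48 hours, and run o-cresolphthalein calcium and malachite green phosphate assays. If the molar calcium-to-phosphate ratio is far short of 1.63, brighter wells should not be read as more bone-like mineral.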